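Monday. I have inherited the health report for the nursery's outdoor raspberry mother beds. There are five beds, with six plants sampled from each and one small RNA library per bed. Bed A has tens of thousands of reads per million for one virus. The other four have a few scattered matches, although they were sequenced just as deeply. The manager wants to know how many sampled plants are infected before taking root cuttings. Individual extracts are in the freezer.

My first thought is that a sixth of A's signal would be unmissable, so the other beds must be clean. But that only describes diluting A's plants. Plants elsewhere might carry less virus or silence it weakly, and all six could be infected while producing next to no reads. Equal depth does nothing to equalize that yield.

Could old, persistent infections be especially quiet? Possibly, but that explanation is unproven, and I have no miss rate for raspberry. I need a second assay to find out.

So I will run RT-PCR on all five pools, with primers checked against A's assembly and with positive and negative controls. I will sequence the products and re-extract anything unexpected. For every bed that amplifies, I will test the six extracts separately and report positives out of six with a binomial interval. A needs this too, since one plant could account for its whole signal.

Today I can tell the manager that A contains at least one infected plant and that the count is undetermined in every bed.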